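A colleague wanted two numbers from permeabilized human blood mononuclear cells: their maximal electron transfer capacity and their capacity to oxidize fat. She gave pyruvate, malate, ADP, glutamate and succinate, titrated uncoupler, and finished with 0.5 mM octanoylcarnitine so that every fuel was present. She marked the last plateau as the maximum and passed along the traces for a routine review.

That last plateau may be too low. In these cells, 0.5 mM octanoylcarnitine can depress uncoupled respiration, so she should read capacity just before the injection. The evidence is limited to example traces, and comparing with a vehicle injection would show whether her cells respond this way. Her late addition cannot measure fat oxidation capacity either. Next time, she should omit octanoylcarnitine from the capacity run. A parallel, coupled chamber should receive ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. Its final flux minus the low-malate flux gives fatty acid oxidation.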